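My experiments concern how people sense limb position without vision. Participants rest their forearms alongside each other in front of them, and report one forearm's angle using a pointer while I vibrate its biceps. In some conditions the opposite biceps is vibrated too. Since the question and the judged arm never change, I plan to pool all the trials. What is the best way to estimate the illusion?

The felt position of one forearm depends partly on the other when the two are parallel. Vibrating both biceps gives roughly 2–3° less illusory extension than vibrating only the judged one, so pooling would blend different responses.

Calculate baseline minus vibrated angle above horizontal, and average one-arm and two-arm trials separately for each person. In future, point the other forearm about 90° outward at the same elevation, which should make its vibration nearly irrelevant. This has not been widely replicated, so confirm that the two trial types agree in that posture before combining them.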